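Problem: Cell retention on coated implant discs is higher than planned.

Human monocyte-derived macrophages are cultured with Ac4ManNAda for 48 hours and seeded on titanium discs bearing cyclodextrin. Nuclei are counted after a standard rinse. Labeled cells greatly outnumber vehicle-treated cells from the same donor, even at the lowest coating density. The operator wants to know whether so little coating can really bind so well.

Possible cause: The label may have activated the cells, which a comparison with vehicle would wrongly credit to the coating. In mouse RAW 264.7 macrophages, Ac4ManNAda alone increases CD11b and adhesion, and raises CD86 and F-actin about as much as lipopolysaccharide (LPS) does. This is not established for human cells, so test yours.

Check: Without cyclodextrin, treat cells for 48 hours with vehicle, Ac4ManNAda, amantadine or adamantanecarboxylic acid (each up to 800 µM), ManNAc at five times the labeling dose, or dose-matched Ac4ManNAc. Include 100 ng/mL LPS for 24 hours, and check viability and reagent endotoxin. Divide CD11b, CD86 and phalloidin fluorescence by the vehicle values. Increases with the soluble adamantanes but not the control sugars point to the tag. A negative nitric oxide assay does not exclude activation.

Remedy: Seed one labeled batch on unmodified discs, coated discs and coated discs preblocked with amantadine. Report coated minus unmodified retention as recognition, which blocking should largely remove. Separately, estimate activation as labeled minus unlabeled retention on unmodified discs.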